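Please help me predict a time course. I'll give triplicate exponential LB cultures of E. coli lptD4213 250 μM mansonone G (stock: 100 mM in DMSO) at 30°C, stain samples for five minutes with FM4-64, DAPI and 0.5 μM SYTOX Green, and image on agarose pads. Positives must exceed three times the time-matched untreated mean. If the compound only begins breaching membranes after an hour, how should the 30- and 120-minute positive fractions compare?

SYTOX Green brightly stains DNA once it can cross the inner membrane. The lptD4213 mutation makes the outer membrane leaky, helping the compound enter, but leaves the inner membrane largely able to exclude the dye. A sample taken at 30 minutes, stained for five and promptly imaged is therefore read well before the proposed onset of damage.

Solvent injury is worth considering in this sensitive strain. However, diluting 100 mM stock to 250 μM gives only 0.25% DMSO, roughly tenfold or more below levels expected to compromise the inner membrane. It is unlikely to create positives, as matching DMSO in the untreated culture would confirm.

Lysis could also remove damaged cells from the late count, but erasing the difference would require nearly all of them to disappear or lose their DNA soon after becoming permeable. Permeabilized cells usually retain their nucleoids within the wall, and FM4-64 and DAPI would help reveal empty ghosts.

The 30-minute positive fraction should therefore be low and close to the untreated value, while the 120-minute fraction should be clearly higher than both that early value and its own time-matched control. The size of the rise depends on how quickly damage spreads through the population after the first hour.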